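Dear colleague,

It is easy to see a mutant gene regulator with quiet targets and declare that an activator has been lost. Sometimes the protein is very much at work, locked in the repressing half of its normal cycle. Remove it altogether, and resting expression comes back.

Similarly, making the protein HCF-1 uncuttable lowers its sugar modification, as though cutting helped. But excising the cleavage site leaves the sugars almost unchanged. The altered site probably detains the enzyme that performs both reactions. Each defective part is still doing something, which brings me to your plan.

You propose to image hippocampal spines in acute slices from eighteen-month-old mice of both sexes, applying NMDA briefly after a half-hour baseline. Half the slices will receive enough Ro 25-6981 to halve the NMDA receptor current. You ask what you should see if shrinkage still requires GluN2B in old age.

You too would be suppressing one function while leaving the others available. Current is your counterpart of activation or cutting, and agonist binding is what remains. In young mice, that binding drives GluN2B-dependent shrinkage despite this allosteric drug. I therefore suspect you would see undiminished shrinkage, and mistakenly announce that ageing removes the requirement.

Compete with the agonist at its own site instead. Begin 2 µM conantokin-G 40 minutes before recording and maintain it throughout, with young slices as a positive control. If the requirement persists, shrinkage should largely disappear. Check MK-801 too, which should spare shrinkage if old spines also dispense with ion flow.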